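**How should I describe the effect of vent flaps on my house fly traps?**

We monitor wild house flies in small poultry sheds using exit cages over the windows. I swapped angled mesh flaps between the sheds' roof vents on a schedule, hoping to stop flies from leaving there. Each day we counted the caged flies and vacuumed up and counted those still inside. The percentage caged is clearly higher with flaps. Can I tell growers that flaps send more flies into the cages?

**Best answer:** A quick yes could credit the flaps with flies that were never caught. Your percentage goes up whenever the shed count shrinks proportionally more than the cage count. It can gain around 20 points even as the cages catch fewer, and mesh over a vent may well keep flies out.

Go back to the daily sheets and list caged, vacuumed and combined counts per shed-day. Fit a count model to each, including shed and date, to get flap-to-open ratios with confidence limits. Only the cage ratio answers whether you caught more.

More caged flies with a steady or larger combined count would make your explanation reasonable. With similar or fewer caged flies and fewer vacuumed, tell growers, "We found fewer flies loose in the sheds, but have not shown that the cages catch more." If the combined count dropped despite the blocked exits, reduced entry is a candidate, although you haven't observed it directly.

This caution comes from limited mosquito work, on which labs have had mixed results. See whether it applies in your sheds, and remember that wide limits can hide a real improvement.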